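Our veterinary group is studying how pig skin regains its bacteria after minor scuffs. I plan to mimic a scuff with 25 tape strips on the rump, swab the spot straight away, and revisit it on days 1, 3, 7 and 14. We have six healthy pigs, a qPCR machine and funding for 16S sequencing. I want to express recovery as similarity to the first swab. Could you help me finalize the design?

Find out how deep the bacteria remain detectable before choosing that first swab. On the human upper buttock, their DNA drops out by about 15 strips, so about 10 serve for the deep baseline and 15 for the wound. Your 25-strip swab could consist largely of contaminants, making healed skin seem unrecovered.

Even in people, labs have obtained mixed results, and pigs need their own calibration. Run 16S qPCR on separate patches after 0, 5, 10 and 15 strips, continuing deeper if the signal persists. Take the deepest level consistently above air-exposed swabs as your deep baseline, and choose the injury depth separately.

On day 0, sample surface, intermediate and deep baselines from individual patches on one side of the rump, and confirm that each exceeds the blanks. Injure four unswabbed patches on the opposite side. Use one per follow-up, because revisiting a spot may remove the bacteria you are tracking.

Finally, plot weighted UniFrac distances to each pig's own surface and deep baselines, since the surface alone could miss recovery toward the deeper community.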